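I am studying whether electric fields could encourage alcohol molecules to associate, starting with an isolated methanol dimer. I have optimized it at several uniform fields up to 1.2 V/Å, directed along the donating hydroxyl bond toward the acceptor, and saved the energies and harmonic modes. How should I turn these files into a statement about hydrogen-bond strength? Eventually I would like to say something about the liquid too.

A field can strengthen a hydrogen bond while hardly changing its length. The contact's force constant is also an uncertain guide, because a well's curvature does not fix its depth. Your statement should therefore rest on the energy of separation.

The missing calculation is methanol alone, optimized with its dipole aligned at every field you used and at the same level of theory. Double that energy and subtract the dimer energy at the matching field. An increase means stronger binding, net of deformation and reorientation costs. Reusing a field-free monomer would exaggerate the effect. Check also that the dimer keeps one conformation.

Next, identify the donor hydroxyl stretch from the atomic motions, subtract its zero-field frequency, and plot the shift against binding energy. Calculate lone methanol's shift as a control. In simpler dimers, red shifts follow strengthening qualitatively above about 0.5 V/Å, but around that field they can accompany unchanged or slightly weaker binding. Give the energy the final word.

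That guidance comes from few systems, so find methanol's onset yourself. Treat the liquid separately, since networks can strengthen at lower fields.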